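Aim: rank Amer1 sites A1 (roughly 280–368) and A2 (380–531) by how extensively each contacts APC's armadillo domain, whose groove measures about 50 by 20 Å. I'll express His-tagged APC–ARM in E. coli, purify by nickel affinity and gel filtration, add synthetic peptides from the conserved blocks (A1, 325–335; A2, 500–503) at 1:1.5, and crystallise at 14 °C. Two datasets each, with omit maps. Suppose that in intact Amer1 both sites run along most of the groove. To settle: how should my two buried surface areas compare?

Let's follow each site from intact Amer1 to the final number. We begin with regions of about 90 and 150 residues, both running along most of the groove. Then we order peptides. Residues 325–335 give us eleven for A1, but 500–503 give us only four for A2.

Does that trimming lose contacts? An extended chain covers roughly 3.3 Å per residue. Eleven residues reach about 35 Å, most of our 50 Å groove, so A1 could be reasonably represented. Four reach only about 13 Å, a quarter of it. Since intact A2 runs along most of the groove, we have left most of its contacting residues behind before crystallisation begins.

Next, does the peptide stay bound? A tetrapeptide may bind so weakly that a 1:1.5 mixture leaves the groove largely empty. If it does bind, the omit maps and second dataset can confirm those four residues, but cannot reveal the missing ones. Finally, buried area counts only the atoms we model, so it will largely track peptide length.

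We should therefore expect A1 to bury roughly two to three times as much as A2, perhaps 600–800 Å² against 200–350 Å² per side as a rough estimate, if A2 gives density at all. That gap would come from our peptide design and cannot rank the intact sites, whose areas should be broadly similar. We should extend A2 to about 13–15 residues, say 495–508, use a comparable A1 length, and check that each binds about as tightly as its full region before comparing areas.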